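The yeast two-hybrid assay is meant to reveal whether two proteins bind, by letting yeast grow when they do. I read that it can miss a partner that the cell destroys quickly, probably because too little survives to trigger growth.

Kidney chips have a comparable gap. Dying cells don't always release the injury marker KIM-1, which must be both made and shed, and some compounds possibly impede shedding. Both tests need more than the event they report.

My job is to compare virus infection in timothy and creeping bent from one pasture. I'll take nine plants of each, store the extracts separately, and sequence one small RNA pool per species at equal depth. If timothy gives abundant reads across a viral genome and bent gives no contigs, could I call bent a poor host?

I would be relying on each species to convert infection into signal equally well. Where conversion fails, real events vanish. Here silencing does the converting, as shedding does on the chip, and weak silencing might hide infected bent. Unlike the yeast workers, who can block protein destruction, I have no repair for that step and must bypass it.

Timothy's reads set no detection limit for bent, which could look blank with all nine plants RT-PCR positive. I'll run RT-PCR on both pools with controls, sequence the products, and test individuals from each pool that amplifies. Until I have those counts, bent is "not detected by small RNA sequencing; number infected undetermined."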